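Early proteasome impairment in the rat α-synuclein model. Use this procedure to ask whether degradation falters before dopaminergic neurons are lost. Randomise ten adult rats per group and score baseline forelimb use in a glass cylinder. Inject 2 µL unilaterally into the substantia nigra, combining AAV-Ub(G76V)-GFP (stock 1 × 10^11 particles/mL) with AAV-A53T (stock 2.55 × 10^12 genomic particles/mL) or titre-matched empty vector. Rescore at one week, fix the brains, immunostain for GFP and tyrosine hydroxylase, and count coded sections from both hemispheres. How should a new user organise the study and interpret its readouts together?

The main comparison is between injected nigras that share surgery, reporter dose and viral load but differ in A53T expression. The uninjected hemisphere provides a reference for neuron counts, but cannot serve as the GFP baseline because it received no reporter.

The reporter is itself a proteasome substrate and could stress neurons. Any independent toxicity is shared with controls, although an interaction with A53T would not cancel. To matter, it would have to consume a substantial share of degradation capacity. Its stock is roughly 25-fold less concentrated than the A53T stock, it is normally cleared rapidly, and exposure lasts only a week, so that is unlikely. Preserved counts and forelimb use would further exclude appreciable harm at this time.

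Empty vector also lacks the burden of making a protein. This limits claims that the effect is unique to α-synuclein, which would need an unrelated-protein control, but it does not prevent establishing the order of events. Separately, tyrosine hydroxylase can decline in living neurons, so any reduced count needs a general neuronal stain before being called death.

The study can proceed as designed. A new user should record baseline cylinder scores, keep the final reporter dose, capsid and injection volume identical, and interleave groups during surgery and staining. At one week, each rat should contribute contralateral forelimb use relative to baseline, the injected-to-uninjected ratio of dopaminergic neurons, and the fraction of those neurons above a GFP threshold set from injected controls. Adjacent sections should confirm α-synuclein expression.

Increased GFP with preserved counts and behaviour supports impaired degradation before neuronal loss, with a later cohort needed to confirm that loss follows. Increased GFP alongside cell loss leaves the order unresolved and calls for earlier sampling. A motor deficit with preserved counts suggests dysfunction before death. Unchanged GFP means no detectable impairment, provided reporter delivery is confirmed.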